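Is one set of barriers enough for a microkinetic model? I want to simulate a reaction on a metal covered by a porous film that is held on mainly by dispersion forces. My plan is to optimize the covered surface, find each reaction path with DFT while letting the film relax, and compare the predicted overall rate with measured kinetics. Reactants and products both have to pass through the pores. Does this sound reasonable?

It needs a second treatment of the film. For water formation under crystalline bilayer silica on Ru(0001), with PBE-D2 in a (2 × 2) cell, preventing lateral film motion raises one barrier by roughly 0.7 eV and greatly speeds product escape. Your film may behave differently, but relaxing it every time leaves that risk unchecked.

1. Pick the likely rate-controlling steps, the bulkiest transition state and passage through the film. Skip the comparison only for a step already known to be insensitive to pinning.
2. Run two nudged elastic bands for each. Relax the film fully in one. In the other, fix x and y for every film atom at the values optimized on the unreacted surface, and leave z free. Bare metal and equilibrium references get ordinary relaxation.
3. Follow the reactant in and the product out through every layer. Use the highest point of the reactant's path as its adsorption and desorption transition state, and merge the product's escape barriers into an effective rate constant.
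4. Solve the kinetic model for each treatment, and estimate product coverage to see whether anything gets trapped. Don't stop at the barriers, because a large shift in a step that stays fast may do nothing to the rate.
5. Vary the constants and compare with your measurements. Multiply forward and reverse constants by the same factor so that equilibria are preserved, and don't borrow fitted factors from other systems.
6. If the predictions differ, add a run that fixes only the film's lateral center of mass. A surviving shift points to film position, so try more positions. A vanishing shift points to stiffness imposed by the constraint.

The two answers need not bracket the true barriers, and duplicating everything roughly doubles the covered-surface work. Start with the key steps. If the overall rate hardly moves, keep one treatment and state the barrier spread. If it moves enough to alter your conclusion, calculate and report the entire pathway both ways.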